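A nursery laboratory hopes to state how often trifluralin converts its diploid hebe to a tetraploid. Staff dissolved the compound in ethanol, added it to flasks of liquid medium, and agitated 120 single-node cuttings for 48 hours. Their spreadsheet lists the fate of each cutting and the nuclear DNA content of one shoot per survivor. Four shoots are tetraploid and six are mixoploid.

A doubled shoot can reach the cytometer by three routes. Its parent may already have contained doubled cells, doubling may have occurred during agitation with solvent, or trifluralin may have blocked a division. The second route is possible even in supposedly stable axillary buds, and all three give the same peak.

Among N cuttings, the expected tetraploid count is thus N(s + h + t), where s, h and t are the net contributions of stock, handling and trifluralin. Dividing by N leaves them combined.

Among M cuttings processed simultaneously with identical ethanol, agitation and subcultures but no trifluralin, the expected count is M(s + h). Calling the observed counts X and Y, we obtain:

Estimated t = X/N − Y/M.

The laboratory lacks Y, so it cannot yet assign its 3% to the compound. It should run both groups with M equal to N, measure ploidy identically, and claim an effect only if the confidence interval for the difference lies above zero. Drug-free doubling is sparsely documented and might be absent in hebe, which this comparison would check.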